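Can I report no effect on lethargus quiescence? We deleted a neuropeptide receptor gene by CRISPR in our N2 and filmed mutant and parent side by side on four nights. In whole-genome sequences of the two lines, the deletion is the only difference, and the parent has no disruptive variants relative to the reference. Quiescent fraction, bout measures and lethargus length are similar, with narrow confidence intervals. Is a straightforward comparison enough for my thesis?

Yes, it is. Normal totals can mislead when a strain brings along other variants that hide a defect. That happens with stock-center ceh-17(np1), which carries fln-2(ot611) and shows reduced quiescence only after outcrossing. Your sequencing already answers that concern, because the parent is verified and the mutant differs from it only at your edit. Backcrossing would have nothing to remove.

Go ahead with the direct comparison. Calculate quiescent frames divided by all frames in ten-minute windows, and summarize across lethargus for each worm. Estimate the genotype difference with recording night as a blocking factor, treating the animal as the replicate. Give the confidence interval so readers can see how large a reduction you can exclude, and present lethargus length, bout durations, transition counts and activity outside lethargus alongside it.

You can then write that deleting the receptor had no detectable effect on lethargus quiescence under your conditions. That is an informative negative result. Keep the claim to lethargus, since you did not measure stress-induced sleep.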